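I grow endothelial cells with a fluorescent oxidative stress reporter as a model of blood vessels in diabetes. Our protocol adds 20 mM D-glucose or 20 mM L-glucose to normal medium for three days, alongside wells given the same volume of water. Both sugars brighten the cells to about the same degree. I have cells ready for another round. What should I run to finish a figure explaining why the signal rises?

The customary move is to subtract the L-glucose response as osmotic, but that also removes anything the two sugars do through their shared chemistry. Both are reducing sugars, and L-glucose can be biologically active without being metabolized. Your matching signals therefore leave the cause open.

The key addition is 20 mM sorbitol. Run it beside your three existing treatments in several independent cultures, and check that the supplemented media have similar osmolality.

Estimate sorbitol minus water for the osmotic contribution, L-glucose minus sorbitol for the shared nonosmotic contribution, and D-glucose minus L-glucose for anything unique to the natural sugar. These labels assume that the contributions add. Put confidence intervals on each, and also compare D-glucose directly with sorbitol.

Should sorbitol brighten the cells equally, osmolarity is the likely explanation. Should both sugars clearly exceed it, you have support for a glucose effect that needs no metabolism. If sorbitol is hard to interpret, add an unrelated osmolyte.

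L-glucose is inactive for some readouts, so either outcome is possible. A shared response would not establish glycation, which needs its own test.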